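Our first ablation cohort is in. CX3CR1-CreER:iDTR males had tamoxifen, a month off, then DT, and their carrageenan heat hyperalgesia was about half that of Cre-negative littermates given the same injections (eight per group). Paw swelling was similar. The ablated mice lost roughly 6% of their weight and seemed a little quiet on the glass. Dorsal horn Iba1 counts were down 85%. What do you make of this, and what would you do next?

The ablation worked and the result is promising, but I would not yet call it reduced hyperalgesia. Weight loss and quietness suggest sickness, which is a recognised effect of killing microglia this way and can slow withdrawal. Similar swelling argues against weaker paw inflammation.

Start with your existing raw latencies. If post-DT baselines or contralateral values are longer in ablated mice, suspect general slowing. Normal values with a selective ipsilateral change favour a real effect. Also plot hyperalgesia against weight loss, although eight mice can only give a hint.

Next, pilot a gentler regimen, such as half the DT dose, with wet mash and warmed saline for all groups, and confirm that depletion holds. Measure open field activity, rotarod and paw temperature, and use glass held at 30°C, because cool skin lengthens latencies. Then repeat blind with 10 to 12 per group, adding females and von Frey testing. Include Cre-positive mice given tamoxifen and saline, since your controls have two Cx3cr1 copies and losing one could itself affect pain.

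Stain dorsal root ganglia and brain too, because DT kills ganglion macrophages and brain microglia despite the month off, and either may account for a real effect. Ganglion macrophages recover before microglia, so aim to give carrageenan and test on day 3 after the last dose. That window may shift with your regimen, so check ganglia and cord on days 2 to 4 in the pilot. If sickness persists, use PLX5622 chow at 1,200 ppm for two weeks, which is better tolerated but also affects peripheral macrophages. Intrathecal Mac-1-saporin is the better follow-up for locating the effect in the cord.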